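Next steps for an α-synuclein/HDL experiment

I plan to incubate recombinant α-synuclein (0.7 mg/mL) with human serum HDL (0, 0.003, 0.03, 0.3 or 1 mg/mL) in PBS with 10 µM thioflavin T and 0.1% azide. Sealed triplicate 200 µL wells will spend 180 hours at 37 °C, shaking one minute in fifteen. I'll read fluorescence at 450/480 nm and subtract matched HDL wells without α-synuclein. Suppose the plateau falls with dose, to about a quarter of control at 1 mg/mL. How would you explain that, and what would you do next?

Let's start with what thioflavin T needs. The assay was worked out on purified fibrils in buffer, where dye is freely available and can reach its binding sites. HDL adds lipid and protein that might capture dye or coat fibrils, and subtracting HDL blanks corrects neither effect.

Could that remove three quarters of our signal? At the top dose we have roughly 5 µM HDL particles, 10 µM dye and 48 µM α-synuclein. Lipid occupies at most about 0.1% of the volume, so taking up most of the dye would require a partition coefficient in the thousands, which is a lot for a water-soluble cation. Masking would require bulky particles to exclude a small dye from most fibril grooves. Neither is likely to dominate. Meanwhile, α-synuclein assemblies associate with lipid surfaces and apolipoproteins, and capturing scarce oligomers or growing ends takes little HDL.

So we'd read this as dose-dependent inhibition of fibril formation, probably through binding of aggregation intermediates, although the plateau alone cannot identify the step. Next we'd compare lag times and growth rates, then spin down the endpoints and immunoblot both fractions, expecting more soluble α-synuclein with HDL and fewer fibrils by electron microscopy. Seeded reactions would then help separate effects on nucleation from effects on elongation.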